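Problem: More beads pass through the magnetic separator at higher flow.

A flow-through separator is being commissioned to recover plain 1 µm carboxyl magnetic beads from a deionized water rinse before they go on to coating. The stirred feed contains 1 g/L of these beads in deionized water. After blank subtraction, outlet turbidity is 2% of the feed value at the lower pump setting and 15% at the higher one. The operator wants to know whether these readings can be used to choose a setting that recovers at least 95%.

A hasty verdict that water tests always flatter a separator would throw away usable data. That concern belongs to RNA-loaded oligo(dT) beads, which can form clusters several micrometres across within minutes in stirred water, although they stay single in high-salt binding buffer containing SDS. Clusters are easier to capture, so water can overstate the recovery of those beads.

This feed contains plain carboxyl beads, which carry no RNA and stay single in deionized water. Water is also the liquid from which they will really be recovered. Evaluate the run in the ordinary way.

1. Prepare a dilution series of the beads in deionized water and plot turbidity against mass concentration. Dilute any sample that falls above the linear range.
2. Convert the feed and outlet readings to concentrations, allowing for any dilution. Use outlet samples taken after the liquid initially in the chamber has been displaced.
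3. Calculate capture as 1 − C_out/C_feed. If the response is linear, the present readings give 98% at the lower setting and 85% at the higher one.
4. Measure the flow at each setting by collecting the outflow for a timed interval. Faster flow increases drag and leaves less time for a bead to reach a collecting surface, which accounts for the poorer capture.
5. Run a full batch at the lower setting and follow the outlet concentration. If it rises toward 5% of the feed, note the bead mass processed so far and plan to empty the separator before that load.
6. Flush out the retained beads and check that the retained and escaped amounts add up to the amount fed.

Use the lower setting, or try intermediate flows if throughput matters. There is no reason to change the test liquid or add detergent.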